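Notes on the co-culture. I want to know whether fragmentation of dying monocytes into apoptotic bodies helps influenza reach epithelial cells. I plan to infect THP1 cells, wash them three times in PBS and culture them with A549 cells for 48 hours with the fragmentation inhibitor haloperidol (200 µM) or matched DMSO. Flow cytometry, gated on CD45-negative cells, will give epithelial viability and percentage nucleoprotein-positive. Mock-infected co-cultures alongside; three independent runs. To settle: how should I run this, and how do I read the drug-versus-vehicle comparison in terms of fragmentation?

I keep coming back to the CD45 gate. It was developed for intact leukocytes, and it relies on each event being one cell carrying plenty of its own marker. My dying monocytes break that assumption. Small fragments carry little CD45 but can contain nucleoprotein, so they could pass as infected or dead epithelium. A549 cells that bind or engulf them could also score positive without being infected. Since fragments may outnumber cells, and the drug changes their number, this could produce the expected result by itself.

The inhibitor makes a similar assumption. Blocking fragmentation over a few hours in cells already dying doesn't require them to stay healthy, whereas my A549 cells must survive and support infection for two days. Haloperidol is a lipophilic weak base that accumulates in acidic compartments, and influenza needs acidic endosomes for entry. At 200 µM, I expect substantial toxicity and probably direct interference with infection. Mock co-cultures would reveal the toxicity but miss the antiviral effect.

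Could free virus also carry the infection across? Three washes remove most of the inoculum, but not virus released afterwards. Even modest release could contribute, and haloperidol could suppress that route too.

So I expect fewer nucleoprotein-positive cells with the drug, but I couldn't attribute that to fragmentation. I'll first test haloperidol on A549 cells infected with cell-free virus, and look for a tolerated dose that still blocks fragmentation. Preferably, I'll treat only the monocytes, wash out the drug and confirm that inhibition lasts. I'll prelabel the A549 cells, gate on labelled singlets with whole-cell DNA content, and confirm infection by nuclear nucleoprotein imaging. I'll also compare the apoptotic body fraction with its depleted supernatant. Reduced infection would support a role for fragmentation only if body counts fall while monocyte infection, monocyte death, free virus and epithelial susceptibility stay comparable.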